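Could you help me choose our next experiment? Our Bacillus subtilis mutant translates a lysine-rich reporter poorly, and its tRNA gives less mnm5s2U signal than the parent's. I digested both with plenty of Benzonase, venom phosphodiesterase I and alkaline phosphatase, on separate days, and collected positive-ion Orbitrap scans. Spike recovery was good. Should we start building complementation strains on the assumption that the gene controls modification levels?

Before cloning, reopen both files and look for m/z 458.1 ± 0.2 at every retention time. Your enzymes can release some mnm5s2U as an unidentified species 154 Da heavier. If its share differed between digests, equal modification levels could look unequal. Your spike cannot test this because it was already free.

1. Extract that ion alongside 304.096 for the nucleoside and 610.121 for its resistant dinucleotide with uridine. Little dinucleotide is no reassurance, since cleaving it apparently also yields the heavier species.
2. Tighten the window around any candidate. Require suitable isotopes, modified-base fragments and a clean enzyme-only blank.
3. Divide each form's area by its own response factor, add the amounts, and normalize to RNA input. Borrowing the nucleoside's factor gives only a semiquantitative comparison.
4. Redigest both strains together at several doses and times, checking for stable totals. Support for this product is thin, so your own check matters.

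Proceed if the deficit survives. If substantial extra forms cannot be calibrated, validate another digestion first, because two lower bounds cannot establish a difference.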